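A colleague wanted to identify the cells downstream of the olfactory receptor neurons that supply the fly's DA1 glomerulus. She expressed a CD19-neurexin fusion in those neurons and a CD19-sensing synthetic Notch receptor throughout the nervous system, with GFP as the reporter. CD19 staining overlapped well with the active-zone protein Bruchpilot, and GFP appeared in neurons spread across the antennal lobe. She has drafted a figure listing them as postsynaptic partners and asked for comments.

Most people would begin as she did, taking overlap with Bruchpilot as proof of synaptic specificity. But neurexin fusions can concentrate at active zones and still label projection neurons of other glomeruli, probably because ligand left on axon shafts activates receptors at nonsynaptic contacts. Her list may include false partners.

She should switch to synaptobrevin and syndecan fusions, which can trace selectively here, and choose between them by testing against known non-partners. Keep the DA1 donors, but use a neuroligin-targeted receptor restricted to projection neurons across many glomeruli, so that local interneurons do not hide the dendrites. With a membrane-bound reporter, count labeled uniglomerular neurons whose dendrites lie outside DA1, scoring multiglomerular cells separately. Reject any ligand whose count exceeds that in flies lacking the donor driver.

She should then compare the DA1 count with the known cell number and report the fraction of lobes showing each partner. Results differ between labs, so she should run her neurexin line through the same test. New partners remain candidates until electron microscopy or paired recordings confirm them.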